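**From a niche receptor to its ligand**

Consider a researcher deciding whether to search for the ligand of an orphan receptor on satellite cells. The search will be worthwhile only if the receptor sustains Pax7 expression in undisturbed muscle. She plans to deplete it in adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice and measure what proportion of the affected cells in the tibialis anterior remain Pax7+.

RCAS seems unsuitable because it infects dividing cells most readily. Nevertheless, intravenous delivery labels enough TVA-expressing satellite cells in this setting to assess a knockdown, sparing her a new mouse line.

She should begin with a few TVA-positive and TVA-negative animals. Three days after tamoxifen, they start three consecutive daily tail-vein doses of concentrated, titered RCASBP(A) encoding mCherry and scrambled shRNA. EdU is supplied without a break until several days after dosing. Three weeks after the final injection, she counts labeled single cells, over 95% of which should be Pax7+. The receptor experiment then repeats this schedule, with confirmed depletion and a titer-matched scrambled control.

Is this certain to work? No. Laboratories get different results, and the virus might reach cells during a brief division rather than at rest. Reduced Pax7 could then reflect a failure to resettle.

She should therefore proceed only if her own labeling is scorable, requires TVA and lies mostly in EdU-negative cells. If it falls short, she should delete the receptor conditionally before hunting for its ligand.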